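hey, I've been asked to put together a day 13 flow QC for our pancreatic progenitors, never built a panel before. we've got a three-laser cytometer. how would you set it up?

I'd use PDX1, NKX6.1, CDX2 and a fixable viability dye, with PDX1/NKX6.1 double positives as the main readout. CDX2 is there because, especially without a BMP inhibitor, double positives can express intestinal genes and may then make few endocrine cells. Assuming 405, 488 and 640 nm lasers, put a violet viability dye on the first, PDX1 in PE and CDX2 in Alexa Fluor 488 on the second and NKX6.1 in Alexa Fluor 647 on the third. The main compensation is between Alexa Fluor 488 and PE, but confirm the filters with whoever runs the instrument. Clones 658A5 for PDX1 and R11-560 for NKX6.1 are widely used.

Dissociate with TrypLE or Accutase for 5 to 10 minutes at 37°C and allow about a million cells per tube, since washes lose plenty. Stain with the viability dye in protein-free PBS for 20 minutes, wash, then fix and permeabilize with a transcription factor buffer kit. Add the antibodies in perm buffer for 45 to 60 minutes at 4°C in the dark, starting at the supplier's dose and titrating once. Wash twice and filter through 40 µm mesh. Alternatively, 4% PFA for 20 minutes followed by 0.1 to 0.3% Triton works well if you need to store fixed samples and stain them together.

For controls, run unstained cells, single stains for compensation (beads for antibodies, a live and heat-killed cell mix for the dye), and a tube omitting each antibody in turn. Fully stained definitive endoderm cells are your best negative, because they show the real background.

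Gate on cells, singlets and live cells, then plot PDX1 against NKX6.1, collecting at least 10,000 live singlets. Reasonable starting criteria are over 80% PDX1 and over 40% double positive, adjusted once you see which batches finish well. NKX6.1 is still rising around day 13, so always sample at the same point.

Then plot CDX2 against NKX6.1 and report the share of double positives that are CDX2 positive, since good batches can have CDX2 in other cells. There's no validated cutoff, so set one for each line against final C-peptide/NKX6.1 yield. A high share is a warning, but a low one doesn't guarantee success.

Once that works, add a second tube with chromogranin A in place of CDX2 to track premature endocrine cells, though having few doesn't mean a batch will finish well. And freeze lots of vials from one good batch to stain with every run, so you can tell a bad stain from a bad differentiation.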